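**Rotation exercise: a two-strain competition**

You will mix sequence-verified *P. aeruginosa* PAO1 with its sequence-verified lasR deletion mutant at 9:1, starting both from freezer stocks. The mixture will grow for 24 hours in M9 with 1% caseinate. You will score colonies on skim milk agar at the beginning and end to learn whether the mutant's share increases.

1. Wash both starter cultures, match their optical densities and mix them. Washing limits the carryover of nutrients and secreted enzymes.
2. Plate dilutions of the mixture on milk immediately, since the actual starting ratio will differ a little from the intended one. Plate each pure strain too, as a reference for scoring.
3. Shake three replicate cultures at 37°C for 24 hours and plate again. Aim for well-separated colonies so that one halo does not surround a neighbour.
4. Count clearing colonies as wild type and those resembling the mutant reference as lasR. Halos become misleading after extended passage on casein, when rpoS mutants that clear milk but cheat have had time to spread. Here, both inputs are verified and differ on milk, and one day is too short for new rpoS mutants to become common. No additional screening plate is needed.
5. Divide mutant colonies by total colonies at each time point, so that differences in dilution cancel. Report the change in that fraction directly from the milk counts.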